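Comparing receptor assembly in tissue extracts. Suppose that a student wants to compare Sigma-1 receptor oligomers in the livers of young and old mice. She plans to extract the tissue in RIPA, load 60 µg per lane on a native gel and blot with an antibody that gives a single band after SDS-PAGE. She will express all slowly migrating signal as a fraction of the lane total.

The antibody has been validated only on denatured protein, which cannot establish the identity of native bands. In some heavily loaded cell lysates, the uppermost signal on a native Sigma-1 receptor blot persists without the receptor, and counting it exaggerates oligomerization. Liver may or may not behave this way. Genuine oligomers can also be very large, so position does not settle the matter.

Run wild-type and receptor knockout liver extracts side by side on one native gel at the working load, and image below saturation. A region that disappears in the knockout is receptor-dependent, while one that is unchanged is excluded. A region that only weakens is mixed and calls for less protein or a different antibody.

Where knockout tissue is unavailable, treat intact liver cells with vehicle or 2 µM BD-1047 for three hours. Provisionally assign the lower region that loses signal as protomer and the middle region that gains it as oligomer, and measure only these.

With accepted oligomer intensity O and protomer intensity P from each lane, compare the age groups using O/(O+P).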